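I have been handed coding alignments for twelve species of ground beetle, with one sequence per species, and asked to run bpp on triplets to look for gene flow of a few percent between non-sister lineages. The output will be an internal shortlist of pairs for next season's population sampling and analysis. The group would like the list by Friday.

Single sequences and weak gene flow make me pause. In Drosophila coding data, that combination can produce a decisive verdict which reverses when more species or other events are modelled. If I were asserting that two beetles had exchanged genes, I would need to vary both and include all twelve species.

But what am I delivering? It is a shortlist for further work. No conclusion about introgression will rest on these runs, so there is no final claim for a larger model to overturn. A pair that later fails is an ordinary cost of screening. Triplets are fast and suit this purpose, whereas full-clade fits could take days apiece and would be answering next season's question.

I will choose triplets from the species tree so that each proposed donor and recipient are non-sisters, use consistent priors, and check that the chains converge. Then I will rank the pairs by Bayes factor, note the triplet used for each, and head the table "Candidates for sampling". I am going ahead with the triplets for Friday.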